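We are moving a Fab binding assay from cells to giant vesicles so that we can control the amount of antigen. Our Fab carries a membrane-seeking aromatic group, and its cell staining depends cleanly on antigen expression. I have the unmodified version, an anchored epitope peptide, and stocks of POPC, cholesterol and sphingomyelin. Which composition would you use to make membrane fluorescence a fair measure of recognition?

Try 38.8 mol% POPC, 38.8% cholesterol, 19.4% sphingomyelin and 3% DSPE-PEG2000. The extra ingredient imitates the sugar layer that probably keeps your conjugate off cell lipids. Without it, cholesterol-rich vesicles can light up with no antigen present, despite your clean cell staining. Few conjugates have been examined, so tune the recipe. Leave out the peptide, span 0 to 5% PEG-lipid, and measure membrane-to-background intensity at your usual Fab concentration. Settle on the first level where modified and unmodified Fab agree, then incorporate the epitope and check that signal appears.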